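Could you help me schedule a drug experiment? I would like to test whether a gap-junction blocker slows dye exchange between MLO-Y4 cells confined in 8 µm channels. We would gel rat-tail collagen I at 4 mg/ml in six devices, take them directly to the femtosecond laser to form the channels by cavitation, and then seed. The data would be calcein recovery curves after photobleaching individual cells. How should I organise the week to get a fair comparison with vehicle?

Give casting and laser work separate days. If you take this collagen directly from gelation to the laser, the channels will shut as the bubbles collapse, leaving neither treatment group with rows of cells to bleach. Writing a day later gives lumens that last.

On Monday, prepare the device surfaces with aminosilane and then glutaraldehyde. Cast all six from one mix, note when they set, and store them hydrated.

On Tuesday, once 24 hours have elapsed, adjust the dose in a spare region to give 8 µm at your working depth, and write the arrays. After the bubbles have gone, take confocal reflectance images and run roughly 0.5 µm fluorescent beads through. Seed only after that, because occupied channels will not pass beads.

When the cells have formed touching rows, randomly assign three devices to blocker and three to vehicle. Load the calcein, bleach cells with a neighbour on each side, and compare recovery rates using the device as your unit of replication.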